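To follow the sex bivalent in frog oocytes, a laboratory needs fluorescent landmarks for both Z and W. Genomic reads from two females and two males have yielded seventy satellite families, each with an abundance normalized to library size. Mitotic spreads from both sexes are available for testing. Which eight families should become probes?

Sequencing pools copies from every chromosome. Writing A for the autosomal total, a female carries F = A_female + Z + W, and a male carries M = A_male + 2Z. Subtraction gives

F − M = (W − Z) + (A_female − A_male).

The reads cannot separate these two terms. Even a megabase excess may therefore be autosomal variation between frogs.

Dividing by M gives R − 1, where R = F/M. A large autosomal total inflates M, so a bright W block can leave R near 1. Also, W − Z vanishes when amounts match, even if one site is terminal and the other centromeric.

It follows that about four probes should be chosen without consulting R. After any families known from relatives' sex chromosomes or associated with ribosomal DNA, include both very abundant and moderately abundant tandem repeats.

Spend up to four on R ≥ 2, R < 0.75 or M = 0, working downward in abundance. A W-exclusive family has M = 0 however small it is, so retain rare, strongly female-biased candidates. The equations do not fix the even split, which is a judgment call. Verify each landmark in several frogs of both sexes.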